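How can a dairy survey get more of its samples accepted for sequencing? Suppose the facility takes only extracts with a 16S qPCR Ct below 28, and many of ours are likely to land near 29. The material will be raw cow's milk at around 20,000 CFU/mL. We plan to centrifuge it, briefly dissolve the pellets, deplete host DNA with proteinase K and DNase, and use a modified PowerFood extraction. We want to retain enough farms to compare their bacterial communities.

Acceptance depends on Ct, and Ct depends on how the milk becomes an extract.

1. Milk contains casein micelles, so spinning it untreated packs casein around the bacteria.
2. Calcium holds those micelles together. EDTA binds calcium and therefore disperses them.
3. EDTA can be supplied briefly to the pellet or, at ten times the dose, to the whole milk. In this workflow, the second route lowers Ct by nearly two cycles.
4. An extract otherwise headed for 29 should thus land a little above 27, inside the cutoff. Pellet treatment would leave that farm excluded.

The whole-milk dose is 3.0 mL of 0.5 M stock in a final 50 mL, which makes 30 mM. Its effect on community profiles is untested, so treating only the borderline samples would confound farm with preparation.

It follows that every farm's sample should be handled alike: combine 45 mL milk with 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE, and then centrifuge, deplete, extract and submit.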